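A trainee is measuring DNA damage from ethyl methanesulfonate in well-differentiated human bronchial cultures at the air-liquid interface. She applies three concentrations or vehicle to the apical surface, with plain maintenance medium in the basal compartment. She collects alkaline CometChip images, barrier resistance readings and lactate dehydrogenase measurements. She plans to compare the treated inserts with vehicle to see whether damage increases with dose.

**1. When can assay additives inflate this tissue's background?**

Trapping repair with 1 mM hydroxyurea and 10 µM cytarabine raises control damage in differentiated cultures. Bulky-adduct experiments therefore call for titrating down around 0.25 mM and 2.5 µM.

**2. Does she need that adjustment?**

She does not, because her medium contains neither inhibitor. Ethyl methanesulfonate is detectable without trapping, so she need not add them.

**3. How should she proceed?**

She should compare per-insert median percent tail DNA with vehicle as planned, using her resistance and enzyme readings to flag cytotoxic doses.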